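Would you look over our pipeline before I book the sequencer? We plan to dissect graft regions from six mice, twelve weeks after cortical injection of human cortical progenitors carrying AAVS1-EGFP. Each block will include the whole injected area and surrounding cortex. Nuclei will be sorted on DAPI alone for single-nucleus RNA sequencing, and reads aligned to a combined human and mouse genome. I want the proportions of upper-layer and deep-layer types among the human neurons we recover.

Your pipeline suits the question, so go ahead. Grafts like yours do contain human neurons with weak or absent EGFP, an observation from stained sections with no numbers attached. That matters when green fluorescence picks the sample, as it does in targeted patching. Your gate is DAPI, and species comes from the reads themselves. A neuron is collected and recognized as human whatever its reporter is doing, and for whatever reason.

Run it in the ordinary way:

1. Isolate nuclei on ice, keeping each mouse separate, and sort DAPI-positive singlets.
2. Prepare and sequence the libraries, then align to the combined reference with intronic reads included.
3. Assign species from each barcode's human and mouse read counts.
4. Apply your usual filters for low-quality nuclei, ambient RNA and doublets.
5. Cluster the human nuclei and annotate them using endogenous neuronal and cortical layer markers.

For each mouse, divide the upper-layer and deep-layer counts by the total number of human neuronal nuclei, and report those proportions with their spread across the six animals.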